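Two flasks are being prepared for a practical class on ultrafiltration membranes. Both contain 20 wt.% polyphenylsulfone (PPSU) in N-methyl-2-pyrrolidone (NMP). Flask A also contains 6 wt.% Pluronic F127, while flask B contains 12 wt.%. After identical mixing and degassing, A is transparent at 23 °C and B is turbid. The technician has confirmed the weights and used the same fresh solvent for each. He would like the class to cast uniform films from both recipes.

**1. Why do the flasks differ, and would a warm bath help B?**

At 25 °C, a 20 wt.% PPSU solution accommodates only about 10 wt.% F127. A lies below that limit and B lies above it, so there is no need to blame moisture. These mixtures separate when heated, and more additive lowers the temperature at which that begins. B is two-phase from 20 °C up to about the boiling point of NMP. Neither a warm bath nor a pause during cooling to ambient can clear it.

**2. How should he prepare B from start to finish?**

The decisive operation is a chill after all heating is complete. He first dissolves the polymers with vigorous stirring at 120 °C for about 5 hours, then degasses in a closed flask at 60 °C for about 12 hours. After cooling to room temperature, he gently recombines any layers.

Next he seals the flask and cools it to about −16 °C, where it may set to a gel. Overnight is a reasonable first attempt. He then leaves it on the bench for a few hours to reach 20–25 °C, stoppered so that water cannot condense inside. It should be transparent and pour evenly, with no lumps or layers. If it is still turbid, he tries more time in the cold. The class should cast promptly, using plates and blades at room temperature. A needs no chilling and would gel near 5 °C.

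**3. What should he check before the class?**

B is usable only because demixing is slow to restart, and warming it to ease pouring could undo the treatment. The supporting evidence is limited and mostly visual, with no established storage life or proof that a refrigerator is cold enough. He should compare cold holds on small sealed portions and record when turbidity returns, then schedule casting well within that interval.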